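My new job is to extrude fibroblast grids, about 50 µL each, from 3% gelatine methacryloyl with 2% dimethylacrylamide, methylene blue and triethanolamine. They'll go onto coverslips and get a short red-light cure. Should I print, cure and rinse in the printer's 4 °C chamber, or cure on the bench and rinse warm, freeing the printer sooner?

Either way, cells stay inside a partly reacted material until I've rinsed it. Setting doesn't use up a small monomer, so exposure outlasts the light, and conditions during that wait matter.

Most of my dimethylacrylamide could still be loose in the strands. On the bench I'd be warming cells in it, could lose half, and would probably blame nozzle shear.

The chamber wins, then. This monomer is much gentler on cold fibroblasts, probably because they absorb it more slowly, and a quick dash to warm medium won't make up for that. I'll cure at 4 °C, rinse there twice for ten minutes in 3 mL, and change the medium before incubating. Both cold and the 3% ink slow curing, so a blank grid must first survive an hour at 37 °C. Since prechilling stiffens some formulations, every grid gets equal time in the cold before illumination, and I'll measure the resulting stiffness.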